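On a quick reading, I'd have taken low overlap between replicate populations to mean that evolution was unrepeatable. But overlap is shared mutated genes over all mutated genes, and mutations glimpsed once in a single population swell only the bottom line. More of those means a lower score, with lasting changes equally parallel.

My other reading concerned lung cultures that pass nanoparticles slowly. Some lines sit under much deeper surface liquid, which possibly holds the particles up, so the cells may be blamed unfairly. Both warn me that a comparison inherits differences in everything feeding the measurement.

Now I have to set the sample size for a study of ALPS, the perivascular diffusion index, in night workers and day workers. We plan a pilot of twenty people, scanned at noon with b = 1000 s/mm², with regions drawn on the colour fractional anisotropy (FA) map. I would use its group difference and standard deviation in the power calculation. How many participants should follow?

Both figures would come from a ratio that anatomy feeds too, so both could mislead me. Left–right crossing fibres are my equivalent of the passing mutations or the liquid, except that they add to the numerator and raise the score. Variation between people would probably inflate my standard deviation. If day workers happen to have more, I could also budget around an apparent harm of night work that is really white matter layout.

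Pure blue or green and normal FA won't exclude these fibres, so placement must be settled before the arithmetic. I'll calculate λ2/λ3, the middle eigenvalue over the smallest, and black out voxels above about 1.8. After confirming that known crossings go dark, I'll fix the threshold and place regions blind to shift. I'll keep the ordinary index for comparison, but size the study from the masked pilot values and use identical placement throughout.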